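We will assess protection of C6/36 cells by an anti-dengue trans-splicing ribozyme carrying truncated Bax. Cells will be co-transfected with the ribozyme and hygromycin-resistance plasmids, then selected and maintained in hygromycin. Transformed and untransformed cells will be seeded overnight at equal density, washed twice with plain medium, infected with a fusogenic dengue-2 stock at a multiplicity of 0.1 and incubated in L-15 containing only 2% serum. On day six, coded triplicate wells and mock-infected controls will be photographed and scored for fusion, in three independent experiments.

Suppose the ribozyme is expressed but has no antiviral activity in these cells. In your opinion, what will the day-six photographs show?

Your photographs will record membrane fusion driven by the viral envelope protein, which requires infected cells, close neighbours and permissive culture conditions. Starting at a multiplicity of 0.1, the virus has time for several rounds of spread in six days. The question is whether anything besides the ribozyme could prevent that in the transformed wells alone.

Hygromycin is the obvious candidate, since it inhibits translation and could suppress virus production if it were present only in those cultures. However, you wash twice and then incubate in L-15 with serum alone. The resistant cells also inactivate the drug by phosphorylation. Any residue would have to hold back infection for six days, which is very unlikely after that dilution.

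Selection, or a little unintended Bax expression, could also leave the transformed cells slower growing or less inclined to fuse. To mimic protection, this would have to thin the monolayer substantially or make most cells poorly permissive. Equal seeding and low serum limit differences in density, and your mock-infected wells would reveal poor survival. A selected population may differ somewhat in the timing or size of its syncytia, but is unlikely to lose fusion altogether.

Dengue fusion is also favoured by mildly acidic conditions, so medium pH can affect its extent. Both cell types receive the same medium and a stock known to be fusogenic, however, and the infected untransformed wells will show whether conditions were suitable.

I would expect the infected transformed wells to look much like the infected untransformed ones, with widespread multinucleated syncytia and probably some clumping and gaps in the monolayer. Mock-infected wells of both types should remain essentially unfused. An ineffective ribozyme should therefore be correctly scored as giving no protection.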